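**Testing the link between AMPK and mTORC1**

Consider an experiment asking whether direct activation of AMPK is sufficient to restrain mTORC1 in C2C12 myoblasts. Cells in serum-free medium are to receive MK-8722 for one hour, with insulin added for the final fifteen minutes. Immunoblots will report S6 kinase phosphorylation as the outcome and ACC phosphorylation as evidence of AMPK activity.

The customary choice is 10 µM, to guarantee a response, but this impairs C2C12 respiration within the hour without apparent cell loss. Weaker S6 kinase phosphorylation could then reflect an energy shortage.

Begin instead near 1 µM, which spares respiration. Test doses on either side in your own cultures, holding DMSO constant, and blot for phospho-ACC and AMPK phospho-Thr172. Where both increase together, measure oxygen consumption and reject doses that depress it. Assess S6 kinase at the smallest dose that phosphorylates ACC strongly with no sign of stress.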